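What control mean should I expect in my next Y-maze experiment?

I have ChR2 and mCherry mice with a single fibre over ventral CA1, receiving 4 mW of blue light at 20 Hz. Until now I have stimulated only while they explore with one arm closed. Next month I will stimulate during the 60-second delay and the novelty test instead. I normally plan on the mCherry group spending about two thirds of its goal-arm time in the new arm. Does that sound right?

Plan for roughly 50–55%. Light that is harmless during sampling can bring even mCherry mice down to chance (50%) when it runs through the delay and test, possibly because the flashes distract them. ChR2 stimulation would then have no preference left to remove.

The evidence is thin, so check first. Shield the connector and pilot tethered, opsin-free mice with no light, your old timing, and your new timing. Go ahead only if the new timing leaves them clearly above chance, and calculate power from that condition. Otherwise, change the task.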